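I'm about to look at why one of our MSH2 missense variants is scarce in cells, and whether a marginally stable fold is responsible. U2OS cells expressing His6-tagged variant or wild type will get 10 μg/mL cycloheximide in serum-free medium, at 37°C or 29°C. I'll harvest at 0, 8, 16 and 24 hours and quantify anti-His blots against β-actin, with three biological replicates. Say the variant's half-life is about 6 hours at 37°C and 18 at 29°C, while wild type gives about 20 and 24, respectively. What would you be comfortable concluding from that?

I'd be comfortable saying that rapid degradation helps explain the variant's scarcity, and that its temperature dependence supports a marginally stable fold. Could cooling just be slowing the proteasome pathway? It will somewhat, but wild type gains only 1.2-fold while the variant gains threefold. Put as rates, the variant's excess decay over wild type falls from roughly 0.08 to 0.01 per hour, about eightfold. Ordinary enzyme slowing over eight degrees would be roughly twofold, which would still leave a clear gap. Instead, the variant behaves almost like wild type at 29°C. The longer half-lives are approximate with a 24-hour chase, but that convergence is what you'd expect if cooling favours the folded state.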